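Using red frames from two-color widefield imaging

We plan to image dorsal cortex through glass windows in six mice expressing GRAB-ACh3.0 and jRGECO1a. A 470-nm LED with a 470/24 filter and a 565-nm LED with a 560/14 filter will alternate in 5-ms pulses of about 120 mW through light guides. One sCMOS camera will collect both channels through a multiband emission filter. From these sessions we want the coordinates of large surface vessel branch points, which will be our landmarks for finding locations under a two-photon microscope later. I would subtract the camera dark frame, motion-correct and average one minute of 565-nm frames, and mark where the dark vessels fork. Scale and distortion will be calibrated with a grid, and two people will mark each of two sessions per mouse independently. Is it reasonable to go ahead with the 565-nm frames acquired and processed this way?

Hemoglobin absorbs strongly around 560 nm, so a large surface vessel blocks much of the excitation light that would reach the jRGECO1a beneath it. You should therefore get dark vessels against a bright cortex, even though the red emission itself passes through blood more easily. Both oxygenated and deoxygenated blood absorb well in this band, so I would expect arteries and veins alike to appear. Losing the arteries would be a concern with illumination out near 630 nm, but your 560/14 filter keeps you well short of that.

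The multiband emission filter could in principle let both sensors contribute to a frame. However, the LEDs alternate, and GRAB-ACh3.0 is barely excited at 560 nm. Even if a little signal from the blue pulse reached a red frame, it would carry shadows of the same vessels in essentially the same places. Calcium activity and changes in blood volume will alter brightness and vessel width, which matters when interpreting fluorescence traces, but should hardly move the center of a large fork. A minute of motion-corrected averaging will smooth most of that variation. Uneven expression may make some regions dimmer, but it is unlikely to imitate a continuous, branching vessel.

As for the transfer to the two-photon microscope, large surface forks are among the easiest features to recognize again through a window. Your grid deals with scale and distortion, and having two people mark two sessions will show whether any fork is ambiguous or unstable.

Yes, I am confident this is a reasonable way to get your landmarks. Go ahead with the 565-nm frames as you describe.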